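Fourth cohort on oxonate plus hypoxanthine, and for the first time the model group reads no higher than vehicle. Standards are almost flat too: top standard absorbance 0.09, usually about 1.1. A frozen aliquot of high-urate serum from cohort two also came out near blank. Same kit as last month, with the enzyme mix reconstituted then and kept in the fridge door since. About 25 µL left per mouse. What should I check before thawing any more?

Check the enzyme mix, which has probably died after a month in the fridge door. Flat standards and a blank known positive mean the assay failed, so your cohort may be fine.

- Confirm the wavelength first, and reread the plate if it was wrong.
- Run just blanks and standards with old versus fresh enzyme, using room-temperature buffer. If only fresh enzyme restores about 1.1, you have your answer. If both work, suspect an omitted reagent last time.
- If neither works, replace the probe or the whole kit.

Thaw the samples only once the curve and a cohort two aliquot read normally. Duplicates of 5 µL, if your kit allows, leave enough for a repeat. Freeze the new enzyme in single-use aliquots as the insert directs.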